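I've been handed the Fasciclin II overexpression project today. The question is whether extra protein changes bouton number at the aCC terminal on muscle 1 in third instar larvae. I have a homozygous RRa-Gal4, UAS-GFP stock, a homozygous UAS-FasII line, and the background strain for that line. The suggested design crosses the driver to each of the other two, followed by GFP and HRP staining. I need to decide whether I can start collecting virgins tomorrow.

Both crosses give larvae with one driver-GFP chromosome. When would that worry me? It would if I needed RP2, which usually takes two copies to show up this late. But my readout is aCC on muscle 1, exactly what one copy labels. I can use the crosses as proposed.

I'll rear them side by side at the same temperature and density. Offspring of the background cross will be my controls, since they match the experimental animals in driver and reporter dose. Labs haven't all seen the same pattern with this driver, so I'll inspect the first batch for green muscle 1 terminals and confirm that FasII is raised in aCC. Terminals on muscles 9 and 10 should show HRP without GFP, which gives me a handy staining check.

Then I'll count blind, take only boutons belonging to the aCC axon, and compare per-larva averages. In the write-up I won't claim expression was confined to aCC throughout development, since RP2 can express early. Virgin collection starts tomorrow.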